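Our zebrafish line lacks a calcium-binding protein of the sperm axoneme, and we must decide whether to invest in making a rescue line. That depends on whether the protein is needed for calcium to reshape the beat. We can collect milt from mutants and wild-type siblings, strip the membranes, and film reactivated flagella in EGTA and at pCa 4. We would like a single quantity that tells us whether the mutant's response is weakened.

Begin with what a movie contains. A flagellum's tangent angle at arc length s is approximately a steady bend plus a wave:

θ(s,t) = κs + b + w(s,t).

Over one cycle, w averages to about zero, so fitting pooled angles to κs + b gives the asymmetry |κ|. Each genotype's response is R = mean |κ| in calcium − mean |κ| in EGTA. Your quantity is D = R(wild type) − R(mutant).

All four means require beating cells. From N sperm you obtain at most Np, where p is the fraction reactivated. Raising ATP increases frequency but lowers p, most severely in calcium, where 150–200 µM can bring it to zero even in wild type. D is then undefined, although the EGTA samples may still move. It follows that ATP must be chosen by p in calcium.

1. Mix a base of 30 mM HEPES-NaOH (pH 7.2), 5 mM MgSO₄, 50 mM potassium acetate, 1 mM DTT and 0.5% NP-40.
2. Extract milt in 20 volumes of base plus 0.1 mM EGTA. Keep it iced for no more than an hour.
3. Reactivate aliquots in 10 volumes of base with 0.1 mM EGTA or 0.1 mM CaCl₂, at 50, 100, 150 and 200 µM ATP. Hold ADP at 50 µM to narrow the spread of frequencies.
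4. Score p apart from frequency for both genotypes. Take the level that best sustains steady beating in calcium, likely 50 µM, for all four groups. The cutoff has limited support, so repeat this if the buffer changes.
5. Record head-attached sperm with free flagella at about 100 frames per second, and fit at least five traces spanning a cycle. Fit regions separately if residuals are skewed.
6. Confirm that wild type goes from nearly symmetric to slower and asymmetric in calcium. Report D with its uncertainty and each group's p.

A clearly positive D supports making the rescue line, although these slow preparations do not give physiological frequencies.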